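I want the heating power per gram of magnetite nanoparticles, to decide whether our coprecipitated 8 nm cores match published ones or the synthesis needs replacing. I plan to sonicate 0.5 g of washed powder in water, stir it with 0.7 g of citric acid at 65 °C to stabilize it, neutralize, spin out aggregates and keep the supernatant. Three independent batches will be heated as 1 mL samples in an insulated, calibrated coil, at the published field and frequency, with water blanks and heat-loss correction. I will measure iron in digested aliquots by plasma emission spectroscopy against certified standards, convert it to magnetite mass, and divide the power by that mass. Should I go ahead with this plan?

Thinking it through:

The result is power divided by magnetite mass, so both quantities need to describe the same particles. On the power side, the coil can warm the vial and heat can leak away, but insulation, water blanks and loss correction cover those. Matching field and frequency makes the comparison fair. Spinning out aggregates could shift the size distribution, though dispersed 8 nm cores sediment very slowly, and measuring iron afterward accounts for the discarded mass.

Citric acid coats the particles, but it is also an acid and an iron chelator, and warm solutions dissolve iron oxides. Half a gram of magnetite is about 2.2 mmol, containing 6.5 mmol of iron, while 0.7 g of citric acid is about 3.6 mmol. At 8 nm, the powder has roughly 70 square meters of surface, which needs only about 0.25 mmol at two molecules per square nanometer. That leaves enough citrate to complex around half the iron at one-to-one binding. Actual dissolution depends on time and pH and may be much lower, but the capacity is large.

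Neutralizing will not reliably remove that iron, because citrate keeps it soluble. It stays in the supernatant, where its share grows as aggregates are discarded. Plasma emission then counts it as magnetite, although it produces essentially no heat. If a quarter of the measured iron were dissolved, heating per gram would read a quarter too low. All three batches would share that bias, and certified standards would not expose it.

I am fairly sure some iron will dissolve, and the risk is that it makes a good synthesis look inadequate. Go ahead only after adding a wash: pass the neutralized supernatant through an ultrafiltration membrane that retains the cores, rinsing with dilute neutral citrate until the filtrate contains negligible iron. Then measure both heating and iron on that washed suspension.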